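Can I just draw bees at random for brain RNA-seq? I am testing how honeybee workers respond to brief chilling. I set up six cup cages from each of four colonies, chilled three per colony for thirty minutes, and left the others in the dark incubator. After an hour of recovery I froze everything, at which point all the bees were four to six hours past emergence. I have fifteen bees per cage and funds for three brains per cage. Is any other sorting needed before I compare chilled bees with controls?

Yes, a random draw is right, and you need no further sorting.

Extra sorting matters when workers have lived in cages long enough to mature at different rates. By about day eight, some are forager-like and others nurse-like, even without light. That difference can involve around ten times as many brain genes as a subtle treatment such as gut colonization. With such bees, you would classify each by its cuticular hydrocarbons, backed by weights and hypopharyngeal gland size, before picking brains.

Yours were frozen within six hours of emergence. They had not yet become either nurse-like or forager-like, so neither treatment can hold a surplus of foragers. Go ahead in the ordinary way.

1. Number the bees in each cage and pick three with a random number generator. Draw an order of replacements now, in case a dissection fails.
2. Code the tubes to hide treatment. Keep the brains cold during dissection, and remove glands and eye pigment consistently.
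3. Spread treatments and colonies evenly across dissection days, RNA extractions, library preparations and sequencing runs.
4. Check RNA and library quality, and exclude samples only by criteria you set beforehand.
5. Filter out genes with very low counts, normalize for library size, and inspect an ordination for mislabeled samples or batch effects.
6. Fit expression ~ treatment + batch, with cage nested in colony as random effects, using a method suited to RNA-seq counts. You chilled whole cages, so your replication is twelve cages per treatment.
7. Control the false discovery rate, and report fold changes with their uncertainty.

Describe the result as the short-term response of newly emerged workers to chilling, since older bees may respond differently.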